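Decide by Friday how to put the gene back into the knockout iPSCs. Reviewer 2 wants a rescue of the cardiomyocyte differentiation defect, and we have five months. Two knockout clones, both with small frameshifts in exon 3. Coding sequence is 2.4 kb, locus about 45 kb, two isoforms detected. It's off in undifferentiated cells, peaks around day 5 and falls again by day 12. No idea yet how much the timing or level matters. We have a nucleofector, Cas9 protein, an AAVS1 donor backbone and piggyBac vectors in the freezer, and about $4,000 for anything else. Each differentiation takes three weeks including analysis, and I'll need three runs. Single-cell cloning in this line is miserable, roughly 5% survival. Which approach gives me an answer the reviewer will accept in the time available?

I'll repair the frameshift in both clones and differentiate the edited pools. That restores native timing, level and both isoforms without cloning. Constitutive AAVS1 expression would lose all three.

- Weeks 1 to 3: Sequence both alleles in each clone, then order mutant-specific synthetic guides and roughly 120 nt single-stranded donors with a silent marker change. This should cost under $1,500. One repaired allele should suffice unless the gene is dosage sensitive.
- Weeks 4 to 7: Nucleofect Cas9 RNP and donor, with an HDR enhancer and CloneR2 or CEPT for survival. Measure repair by amplicon sequencing, aiming for at least half the cells corrected, and re-edit if low.
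- Weeks 8 to 17: Run three differentiations with parental, mock-edited knockout and repaired cells, scoring cTnT by flow cytometry. Sequence sorted cardiomyocytes too, since enrichment of the repaired allele would strengthen a partial rescue. That leaves a month spare.

As insurance, I'll build a doxycycline-inducible piggyBac cDNA of the main day 5 isoform now. If repair is still poor at week 7, I'll switch to drug-selected piggyBac pools, titrating doxycycline over roughly days 3 to 8, with uninduced and doxycycline-treated knockout controls. I'll need to check expression at day 5, because these transgenes can silence during differentiation.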